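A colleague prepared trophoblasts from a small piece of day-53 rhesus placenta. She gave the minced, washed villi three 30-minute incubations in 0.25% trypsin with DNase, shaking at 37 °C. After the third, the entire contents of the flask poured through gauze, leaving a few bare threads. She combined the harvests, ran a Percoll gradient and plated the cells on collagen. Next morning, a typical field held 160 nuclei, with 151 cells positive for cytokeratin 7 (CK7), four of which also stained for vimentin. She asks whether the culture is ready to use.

Her preparation looks sound, and combining the three harvests was reasonable.

Stopping at three rounds causes trouble when early rhesus villi are digested gently and pieces of tissue remain afterwards. In that case, the opening harvests can consist largely of debris and cells carrying both CK7 and vimentin, while most of the useful trophoblasts are still in the pieces. Discarding the residue then discards the best material, and the remedy is to continue to about eight rounds and pool the later ones separately.

Here, everything but a few threads went through the gauze. Her longer, stronger opening digests dispersed this small sample, so there was no tissue left for a fourth round to work on. She also stained for both markers, which means double-positive cells are not hiding in her count.

She can finish in the ordinary way.

1. Count several more fields from the 24-hour stain, with 100–200 cells in each, choosing them in the nuclear channel to avoid favoring attractive colonies.
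2. Calculate purity as 100 × (CK7-positive cells − double-positive cells) / total nuclei. The field she has already scored gives 100 × (151 − 4) / 160, or about 92%.
3. Accept the culture if the combined fields reach at least 90% and the cells have attached well.
4. Change the medium to remove floating material, and begin the planned experiment.
5. If she has frozen any spare cells in 10% DMSO, thaw one vial to check recovery before relying on the others.
6. Record the trypsin lot, the amount of tissue, the 90 minutes of total digestion and the appearance of the residue.

She has no reason to repeat the isolation or to set aside any part of this pool.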